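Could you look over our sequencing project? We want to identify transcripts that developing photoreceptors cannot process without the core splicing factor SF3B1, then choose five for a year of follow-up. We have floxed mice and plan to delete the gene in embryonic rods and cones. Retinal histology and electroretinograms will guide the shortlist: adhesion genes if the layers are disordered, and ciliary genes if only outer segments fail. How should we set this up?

Your shortlist depends on the driver, so breed with the 219-kb BAC-Crx-Cre. The 12-kb promoter Crx-Cre would also remove this essential factor from pigment epithelium and parts of the brain. That can bring retinal whorls and general illness, sending you after adhesion genes when photoreceptor loss alone might only prevent outer segment formation. Electroretinograms could look equally bad either way. The precedent is narrow, so before making libraries, confirm that a tdTomato reporter marks photoreceptors and spares the epithelium, check layering at postnatal day 9, and follow growth through weaning.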